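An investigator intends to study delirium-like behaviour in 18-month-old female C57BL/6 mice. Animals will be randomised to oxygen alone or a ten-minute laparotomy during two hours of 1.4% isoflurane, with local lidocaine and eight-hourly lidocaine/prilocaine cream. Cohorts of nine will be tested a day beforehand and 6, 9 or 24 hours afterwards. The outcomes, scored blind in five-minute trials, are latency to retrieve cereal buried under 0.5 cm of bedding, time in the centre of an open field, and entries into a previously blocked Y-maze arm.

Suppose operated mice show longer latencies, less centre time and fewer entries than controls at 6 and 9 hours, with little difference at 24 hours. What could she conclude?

All three of your outcomes require a mouse to move, so the first thing to weigh is whether sedation or a sore abdomen could produce the pattern. Isoflurane is poorly soluble and barely metabolised. Mice generally walk within minutes of its withdrawal, and little should remain at six to nine hours, even at this age. The wound is a better candidate, but this is a brief laparotomy with continuing local analgesia and no sedating opioid. Crossing a cage and moving half a centimetre of bedding are light tasks. Physical limitation would have to be fairly marked to explain all three changes, and I think that is the less likely reading. It would also be visible in the same trials, so report walking speed, total distance and novel-arm entries as a share of all entries.

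Testing a day beforehand could reduce novelty or speed up food finding, but controls have the same experience, and separate cohorts avoid repeated postoperative testing. Practice is therefore unlikely to create a group difference that appears early and then fades.

The individual tests are also not specific to cognition. Food finding draws on smell and appetite as well as attention, centre time largely reflects anxiety, and novel-arm choice reflects spatial memory and interest in novelty. That limits what you can claim from any one test, but a disturbance across several domains with rapid onset and recovery is what this battery is meant to detect.

You could conclude that anaesthesia plus surgery causes an acute, transient behavioural disturbance consistent with a delirium-like state in aged female mice, evident at 6 and 9 hours and largely resolved by 24. I would expect walking speed to be broadly preserved. Attribute the effect to the combined procedure, since the design does not separate isoflurane from surgery and its accompanying inflammation and discomfort.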